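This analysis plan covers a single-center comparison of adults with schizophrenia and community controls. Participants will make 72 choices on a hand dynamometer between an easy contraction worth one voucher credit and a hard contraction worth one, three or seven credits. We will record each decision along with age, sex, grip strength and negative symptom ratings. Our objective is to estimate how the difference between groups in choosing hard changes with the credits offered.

Participants who choose hard on all 72 trials will be counted by group before any modeling. Their proportion among patients can be about triple that among controls, which exaggerates patients' effort for one credit and can disguise reduced effort for seven. Random effects assumed to be normal may not correct this. Because published experience is mixed, we will check individual choice plots and compare our own proportions by Fisher's exact test. Always-easy participants will be tallied separately.

A mixed logistic regression will include group, credits, their interaction, age and sex, with participant intercepts and slopes. It will be fitted to everyone as the primary analysis, then repeated without either type of invariant responder. One table will show both sets of group contrasts and confidence intervals, at each offer and for seven minus one.

The second sample is selected on the outcome, so any disagreement will be reported as two results: the prevalence of invariant responding, and the group difference among those whose choices vary. Recruitment will allow for excluding a quarter of patients.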